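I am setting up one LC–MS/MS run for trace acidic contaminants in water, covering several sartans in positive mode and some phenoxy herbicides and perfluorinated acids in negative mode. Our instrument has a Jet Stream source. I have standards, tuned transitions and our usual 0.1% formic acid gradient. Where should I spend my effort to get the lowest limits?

Try replacing the formic acid with 1 mM ammonium fluoride first. Although acid seems natural for [M+H]+, it can forfeit about 90% of the signal available from most sartans on your source. Expect your herbicides and perfluorinated acids to move by just 20–40%, so let the sartans choose the eluent.

Compare mean areas from replicate 2 µL injections at 5–10 ng/mL, low enough to avoid saturation. Flush between additives and keep retention windows wide. The tenfold gain is only a planning estimate, so confirm that signal-to-noise improves for each sartan.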